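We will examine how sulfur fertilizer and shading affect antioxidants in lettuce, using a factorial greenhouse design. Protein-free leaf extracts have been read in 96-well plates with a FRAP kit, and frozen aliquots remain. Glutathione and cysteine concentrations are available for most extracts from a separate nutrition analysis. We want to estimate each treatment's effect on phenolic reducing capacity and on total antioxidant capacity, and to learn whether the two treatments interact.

We will use mercury-masked FRAP for the phenolic outcome and CUPRAC for the total. Small thiols respond weakly alone in FRAP, but a twofold excess can roughly double a phenol's signal and, for some pairs, raise it nearly fivefold. Phenol-poor extracts suffer the largest relative errors. If sulfur raises thiols and shade lowers phenolics, this bias could mimic a treatment interaction. We will not correct the existing plates arithmetically, since allowing one or two extra electrons per thiol tends to underestimate the excess.

1. We will test both assays for additivity using caffeic acid and pooled extract with each thiol at several ratios. Final concentrations will match between separate and mixed wells. Deviation will be 100 × (mixture − sum)/sum. The expected factors derive from a few pure compounds and need remeasuring in our plates.

2. For total capacity, 2 mL of diluted extract will receive 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate. Portions will be read at 450 nm after 30 minutes. Our extracts lack protein, so substituting pH 7 urea buffer is unnecessary.

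3. For phenolic capacity, separate aliquots will receive about 2.5 moles of mercury(II) acetate per mole of thiol, followed by FRAP reagent, and be read after six minutes at room temperature. Because mercury is highly toxic, plates, tips and liquids will enter hazardous waste.

4. Extracts without thiol values will undergo a mercury dose series, from which we will take the clear plateau. Incomplete masking below one equivalent and turbidity above 2.5 both inflate absorbance.

5. A plate will be accepted only if mercury leaves its blank unchanged and a masked standard mixture agrees with the phenol alone within about 10%.

6. We will fit sulfur, shade and their interaction to each outcome. Effects seen only in unmasked FRAP will be treated as probable assay bias and will support no claim of biological synergy.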